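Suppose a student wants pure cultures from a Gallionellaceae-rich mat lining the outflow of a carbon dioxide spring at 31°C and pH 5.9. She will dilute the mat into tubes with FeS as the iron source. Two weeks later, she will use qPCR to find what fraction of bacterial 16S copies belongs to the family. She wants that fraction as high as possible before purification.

Question 1: How should she arrange her tubes?

She should set the FeS plug on one side of an agarose base, leaving an exposed shelf, and add liquid medium matched to the spring. Each tube gets 100 µL of a 10^-4 to 10^-6 dilution and is kept near 31°C. At high dilution, Gallionellaceae make up a large majority in the shelf precipitates. The customary semisolid overlay gives less than a tenth.

Question 2: Why does this beat liquid over a flat plug, and does the reason affect her choice?

A flat plug's surface has almost no oxygen, while an uninoculated shelf has oxygen and Fe(II) near spring levels. Oxygen for settled cells is therefore the likely explanation. However, the shelf might instead separate them from sulfide that inhibits them or feeds rivals. Her qPCR cannot distinguish these causes, and both call for the same tube.

Question 3: What should follow a good enrichment?

Three or four dilution series to 10^-7 can yield isolates, though not necessarily the mat's leading lineage. She should run those series, verify purity and identify every strain.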